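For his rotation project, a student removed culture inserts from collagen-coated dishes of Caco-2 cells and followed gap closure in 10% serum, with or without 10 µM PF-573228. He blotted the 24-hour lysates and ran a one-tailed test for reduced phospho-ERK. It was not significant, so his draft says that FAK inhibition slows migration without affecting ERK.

His test could not detect an increase, which is the response to expect here. In Caco-2 cells, phospho-ERK can climb well past baseline within an hour of FAK inhibition and remain high a day later, although migration and FAK phosphorylation decrease. He should repeat the experiment with 1-hour and 24-hour samples, normalize phospho/total ERK to same-time vehicle, specify two-sided tests and verify inhibition by FAK-pY397. Labs using other cells have seen falling or unchanged phospho-ERK, so his own blots must settle the direction before he rewrites that sentence.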